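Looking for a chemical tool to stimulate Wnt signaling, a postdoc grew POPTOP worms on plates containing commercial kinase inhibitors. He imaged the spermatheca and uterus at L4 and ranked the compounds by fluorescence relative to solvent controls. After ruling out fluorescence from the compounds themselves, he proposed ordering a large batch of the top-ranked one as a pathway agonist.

Picking the brightest treatment is standard practice, but here it could select a pathway blocker. LIT-1 is a kinase that promotes signaling through POP-1 export, and its loss makes the L4 gonad two- to threefold brighter. The multicopy reporter can follow nuclear POP-1 upward even as signaling weakens. The order should wait for the following work.

1. He should calibrate the assay, especially as reports from different labs conflict. RNAi against sys-1 should leave about a tenth of the signal, while temperature-sensitive lit-1 mutants warmed for their last day should gain signal. Another stage or tissue needs its own calibration.
2. He should divide background-subtracted values by those of matched solvent controls, derive thresholds from control scatter, and describe compounds only by their effect on fluorescence.
3. He should repeat bright treatments under pop-1 or sys-1 RNAi. The increase should disappear, although that does not show that natural targets respond similarly.
4. He should examine GFP::POP-1 and LIT-1::GFP in treated gonads, since whole-worm blots can hide local changes. Increased nuclear POP-1 with reduced LIT-1 suggests an export defect, though a drug could inhibit LIT-1 without lowering its abundance.
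5. He should count seam cells, starting exposure in mothers at a tolerated dose. A drop below 16 per side suggests the unsignaled anterior fate, while roughly 35–45 suggests that POP-1 repression has been lost.
6. He should measure nuclear GFP::POP-1 in seam sisters and divide posterior by anterior. A shift from around 0.75 toward 1 reveals fading asymmetry.

The last three steps determine the verdict. A compound that loads nuclei with POP-1 and reduces seam number may be weakening signaling, whatever its rank. One lacking corroboration remains unclassified.

Even then, the seam only indirectly reflects the gonad, and both too little and too much LIT-1 reduce its cell count. Nor can brightness substitute for POP-1 imaging, because their relationship is correlative and depleting the export partner WRM-1 slightly dims the reporter.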